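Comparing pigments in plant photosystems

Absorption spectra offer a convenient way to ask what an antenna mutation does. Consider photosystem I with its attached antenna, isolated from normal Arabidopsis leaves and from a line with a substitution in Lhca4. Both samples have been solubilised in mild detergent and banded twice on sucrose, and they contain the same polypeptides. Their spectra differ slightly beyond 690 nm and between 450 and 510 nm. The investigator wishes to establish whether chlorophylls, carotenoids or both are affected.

A subtraction reports every pigment in the cuvette, including carotenoid that merely accompanies the complex. Two gradients can leave unequal amounts of this material, imitating a gain or loss at 350–520 nm. Extraction pools it with integral pigment, desalting is unlikely to remove it, and replication may reproduce the imbalance. The informative test is whether the difference withstands another gentle purification.

1. Measure an aliquot of each sample against a matched blank, at an absorbance near 0.8 at 680 nm.
2. Mix the remainder with an equal volume of sucrose-free buffer, such as 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Stronger detergent treatment risks removing integral pigments.
3. Centrifuge both in parallel on fresh 10–30% sucrose gradients in that buffer, for example for 12 hours at 240,000 × g in a swinging-bucket rotor.
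4. Recover the corresponding intact band from each tube and measure as before.
5. Scale all four spectra as S(λ) = N × A(λ)/Q, where A is baseline-corrected absorbance, Q is its area over 550–750 nm, and N is the chlorophyll count per monomer. Use equal counts for a pure shift.
6. Calculate mutant minus wild type for each stage and superimpose the curves.

Loss of the carotenoid feature with an unchanged red difference indicates loose pigment. A partial decline calls for another gradient to see whether it levels off. Features of constant shape and size that exceed the variation among wild-type preparations are candidate mutation effects, and persistent carotenoid differences need confirmation by pigment analysis of the repurified complexes or by structural data.

Experience with this test is limited and comes from cyanobacteria. Check its suitability for plant material by watching the red difference, since a change there suggests damage or free chlorophyll. Repurification can also erase a real effect on weakly bound antenna pigments, so report both stages when these are of interest.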